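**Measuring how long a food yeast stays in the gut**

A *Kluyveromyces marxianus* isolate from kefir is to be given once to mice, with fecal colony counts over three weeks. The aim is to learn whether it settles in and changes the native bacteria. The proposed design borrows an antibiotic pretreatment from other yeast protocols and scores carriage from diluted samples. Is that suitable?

Pretreatment would change the bacteria before the yeast could, and dilution could hide a small, stable population. *Candida glabrata* can persist for three weeks in untreated mice at approximately 10³ CFU/g in the cecum, although other labs see it cleared within days to two weeks. That is a reason to check your isolate without drugs, but it doesn't predict how this species will behave.

Dose a few cages kept on ordinary chow and water, confirm that the inoculum is viable, and house saline controls separately. Culture weighed pellets twice weekly through day 21, then the cecum, on an agar that recovers and distinguishes your yeast. Include undiluted homogenate, and discount early positives as possible transit.

Divide colonies by the grams of sample actually spread. A plate receiving 5 mg has a limit of 200 CFU/g, so use several when growth is sparse. Report how many mice remain positive along with their counts.

Accept consistently blank late plates as clearance, and let this untreated pilot decide whether a three-week study is worth running.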